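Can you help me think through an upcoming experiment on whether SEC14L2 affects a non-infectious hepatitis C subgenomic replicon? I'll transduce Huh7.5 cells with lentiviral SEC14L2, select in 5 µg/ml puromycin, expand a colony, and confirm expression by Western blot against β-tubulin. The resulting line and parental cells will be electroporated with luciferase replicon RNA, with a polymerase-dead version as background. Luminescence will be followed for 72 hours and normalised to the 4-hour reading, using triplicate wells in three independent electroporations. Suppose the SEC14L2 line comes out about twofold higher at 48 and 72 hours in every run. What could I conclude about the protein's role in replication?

Let's draw the two things we are comparing. On one side we have the parental Huh7.5 population. On the other we have the descendants of one cell, which carry a lentiviral insertion, survived puromycin and express SEC14L2. Any of those differences could contribute to the result.

Could we simply be delivering more RNA to one line? The 4-hour reading largely corrects for delivery and initial translation, and the polymerase-dead replicon shows how much signal remains without replication. Provided we are well above that background, and the lines grow similarly, we can reasonably read the later difference as more replication.

Now we ask how unusual our colony would have to be to produce this without any help from SEC14L2. It would only need to be twice as permissive as the population average. Huh7-derived cells are heterogeneous, and their subclones can differ severalfold or more in supporting hepatitis C replicons. Huh7.5 is itself a subclone singled out for its permissiveness. Ordinary clonal variation is therefore easily large enough to explain our whole effect. It would also appear after 4 hours, so it survives normalisation, and it would recur in every electroporation because we keep testing the same clone. The Western blot confirms expression but cannot establish cause.

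So we could conclude that this particular line supports about twofold more replicon signal, but we could not yet attribute that to SEC14L2. A real effect is plausible, and this design cannot separate it from the choice of colony. We should compare independently transduced polyclonal SEC14L2 pools with empty-vector pools selected alongside them, or use inducible expression in the same cells. If we keep the clone, we can knock down the transgene and see whether the advantage disappears. If the increase follows SEC14L2 expression in those tests, we can say that it modestly enhances replication of this replicon.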